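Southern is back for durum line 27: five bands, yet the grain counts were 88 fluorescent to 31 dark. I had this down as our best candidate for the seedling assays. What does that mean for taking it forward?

Keep line 27 as your lead candidate, provided its seedlings express. Your 88 to 31 is an excellent fit to 3:1, as expected for one expressing locus, whereas two unlinked loci would give only seven or eight dark grains. Most likely, several copies sit together and are inherited as a block, which is common, especially after bombardment.

The other possibility is that some bands are silent or broken copies elsewhere, which grain counts cannot detect. Also check that the digest was complete and that the enzyme does not cut within the probed region, since either problem would inflate the band count.

To settle it, run a Southern on about ten plants from fluorescent grains and six from dark ones. The same five bands in every positive and none in the negatives support a single locus. Bands that separate, or appear in the dark class, point to additional insertions or silencing. For a quicker first look, PCR a dozen dark-grain seedlings for the transgene. Unlinked extras can usually be segregated away by choosing the right plants.

Meanwhile, germinate about 30 fluorescent grains alongside the dark ones and score each seedling against its grain. Grain fluorescence mostly reports the endosperm, and in bombarded wheat some bright grains give dark seedlings, even with a constitutive promoter and a clean 3:1. Many lines lose almost none, but a few lose all. PCR will show whether dark seedlings are silent carriers.

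Grow on 15 to 20 fluorescent seedlings, of which about a third should be homozygous. Score 30 to 40 grains from each plant and keep the families that are entirely fluorescent as both grain and seedlings. Bulk PCR-confirmed null siblings alongside them, because seed age and growing conditions can affect seedling performance as much as your transgene does.

The main risk with a multicopy locus is silencing, which may appear only in homozygotes or later generations. Measure expression of your gene of interest in the tissue and at the age you will assay, ideally over two generations. If it holds steady, go ahead. If it is absent, fades or turns patchy, promote a line with fewer copies. Either way, take one or two other independent lines into the assays to show that any phenotype is not peculiar to this insertion.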